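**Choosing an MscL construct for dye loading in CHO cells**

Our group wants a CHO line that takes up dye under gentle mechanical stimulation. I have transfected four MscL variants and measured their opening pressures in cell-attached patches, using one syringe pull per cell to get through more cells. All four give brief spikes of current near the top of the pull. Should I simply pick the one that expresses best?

**Best answer**

One pull per cell is the natural way to screen, but it may mostly measure how well the cell resists stretch. Those spikes sound like partial responses, which can make very different channels look alike. With repeated suction they often give way to full responses, which are bigger, cleaner currents that stop sharply when you let go. A sensitive variant may then open at little more than half the pressure.

Using matched 6–10 MΩ pipettes, pull through the spikes to about 150 mmHg, release, and wait for recovery. Try ten cycles with consistent timing. Have a colleague sort the traces by shape without seeing construct or pressure, discarding any that fail to return to baseline. Rank the variants by their full-response onset pressures, using one mean per cell. Tabulate partial thresholds, cycles to conversion and the fraction of patches that never convert alongside that ranking.

This advice rests on limited work in neurons, so confirm it in CHO cells. Excised patches should reproduce the full thresholds, and identically cycled reporter-only cells should show no comparable current.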